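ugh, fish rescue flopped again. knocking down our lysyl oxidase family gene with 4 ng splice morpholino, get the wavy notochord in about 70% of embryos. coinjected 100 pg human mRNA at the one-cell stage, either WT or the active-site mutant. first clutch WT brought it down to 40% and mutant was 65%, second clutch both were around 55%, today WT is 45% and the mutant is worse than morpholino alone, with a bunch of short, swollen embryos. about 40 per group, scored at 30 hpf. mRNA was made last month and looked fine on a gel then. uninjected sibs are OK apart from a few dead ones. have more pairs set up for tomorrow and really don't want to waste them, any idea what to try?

My best bet is that variable dosing and mRNA toxicity are blurring a weak rescue. With 40 embryos per group, differences of 15 points are within noise, so I'd use tomorrow to get WT working and leave out the mutant.

- Tonight, run both mRNAs on a gel and requantify, since they may have degraded or differ in concentration. If smeared, remake them capped and tailed, clean up well and freeze single-use aliquots. Without good RNA, just titrate the morpholino tomorrow.
- Heat the morpholino at 65 °C for 10 minutes, use one dilution for all mixes, and calibrate each needle to 1 nL in oil.
- Try 3 ng morpholino with 0, 25, 50, 100 and 200 pg WT, plus the top mRNA dose alone. Aim for 60 or more per group, splitting each clutch across groups.
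- Inject into the cell with a fluorescent tracer, discard poorly injected embryos, and score blind, counting short, swollen ones separately.

Those swollen embryos suggest overinjection or dirty RNA. A dominant negative effect is possible, but I'd only pursue it if fresh mutant RNA alone reproducibly gives wavy notochords.

If no dose rescues, confirm missplicing by RT-PCR and try the zebrafish mRNA, since the human protein may work poorly. Should that fail too, check the phenotype in F0 crispants before spending more clutches.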